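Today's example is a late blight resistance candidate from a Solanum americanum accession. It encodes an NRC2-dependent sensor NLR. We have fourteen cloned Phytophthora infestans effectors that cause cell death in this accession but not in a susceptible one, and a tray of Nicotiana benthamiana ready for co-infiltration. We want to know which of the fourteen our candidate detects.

Test the sensor alone in wild-type and nrc2/3/4 plants first, and if only wild type dies, screen in the knockout with a quiet S. americanum helper. A transferred sensor can activate N. benthamiana's NRCs without an effector, so all fourteen spots could look positive. Turning down the promoter may not help, and adding a donor helper to wild type leaves the offending helpers present.

Try S. americanum NRC2 first, under 35S. In the knockout, it must cause no death alone or with your sensor, and it must support a known compatible sensor and effector. Do check, because donor helpers can also fire without an effector.

Now infiltrate sensor, helper and one effector per spot, starting at an OD600 of 0.2, and score on day three. Sensor plus helper is your negative control, and the known pair plus helper is your positive. A real hit disappears when you substitute an unrelated sensor.

We don't know how common this mismatch is. If your sensor proves quiet and functional in wild type, use the tray you have.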